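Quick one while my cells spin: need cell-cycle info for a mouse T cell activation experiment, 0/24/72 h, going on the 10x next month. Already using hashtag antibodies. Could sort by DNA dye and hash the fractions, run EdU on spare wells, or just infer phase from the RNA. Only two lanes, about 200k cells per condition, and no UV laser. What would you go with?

I'd infer phase from RNA and run EdU on spare wells. Resting and cycling T cells separate well transcriptionally, and you avoid sorting losses.

- Hash all three timepoints and any replicates, then load the same pool on both lanes. Stagger activation so everything is harvested together.
- Pulse spare wells with 10 µM EdU for an hour. About 50,000 cells is enough, and FxCycle Far Red with RNase gives DNA content without UV.
- Score all timepoints together. Resting and activated cells that haven't reached S both get called G1, so separate them using Cd69, Il2ra and Myc.

Sort and hash fractions only if you need measured DNA content linked to each transcriptome. In that case, use DyeCycle Violet on a 405 nm laser for the 72 hour sample, piloting toxicity first.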